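Electron microscopy is used to show where antibody fragments grip the three-subunit envelope protein of HIV. Some fragments appear only on lone subunits, as if binding destroyed the assembly. More probably, neighbouring subunits cover their site when the assembly is closed, since a version that opens more readily can show them bound to intact assemblies.

The general point is that a probe reports only what it can reach, and packing a protein against its neighbours can put a site out of reach.

**Exercise**

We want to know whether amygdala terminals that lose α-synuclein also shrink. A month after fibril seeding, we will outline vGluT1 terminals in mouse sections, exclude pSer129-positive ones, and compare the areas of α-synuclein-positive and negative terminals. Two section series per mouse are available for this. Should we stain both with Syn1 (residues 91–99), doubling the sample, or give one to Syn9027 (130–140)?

**Solution**

Aggregating α-synuclein corresponds to the closed assembly, and Syn1, which binds at the edge of the fibril core, to the excluded fragment. Terminals that still hold protein may therefore be classed as negative, even after the pSer129 exclusion. We could attribute a size difference to protein loss that had not occurred, and doubling the sample would preserve the error. Here we must keep the tissue's protein as it is, so we vary the antibody.

Choose the second way. Aggregation may hide Syn1's epitope, so depletion needs confirming at the distant C-terminus. The two antibodies can agree roughly on dimming yet disagree sharply on how many terminals are negative. Fix each threshold from its own negative control, and check that both label similar fractions in unseeded mice. Then relate area to intensity in each series, and link shrinkage to depletion only if both agree.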